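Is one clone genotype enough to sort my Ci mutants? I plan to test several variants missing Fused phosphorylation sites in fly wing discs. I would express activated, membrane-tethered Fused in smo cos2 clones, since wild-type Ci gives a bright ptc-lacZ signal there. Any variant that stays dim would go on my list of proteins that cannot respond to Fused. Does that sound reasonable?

Best answer: That list could include responsive proteins. Without Cos2, overexpressed Fused can stimulate wild-type Ci while leaving site mutants unchanged or less active, even ones that respond strongly with Cos2 present.

Give every variant, and wild type, its own baseline in cos2 clones without added Fused. If both rise above baseline, keep your assay. If only wild type rises, express activated Fused in smo clones that retain Cos2. Also compare ptc-lacZ at the anterior-posterior border in normal discs and discs lacking Fused kinase activity. Classify the variant from those tests.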